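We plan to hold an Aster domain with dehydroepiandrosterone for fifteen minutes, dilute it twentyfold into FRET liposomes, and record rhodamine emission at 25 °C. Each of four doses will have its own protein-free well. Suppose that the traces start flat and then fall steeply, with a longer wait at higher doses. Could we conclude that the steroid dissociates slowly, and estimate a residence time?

You might be asked whether the steroid disturbs the dyes, but your protein-free wells would reveal that. I would think harder about the dilution, which also introduces a new phase that can absorb the ligand. Recovery after such a step may reflect how long a surplus of ligand takes to relocate. Even a molecule that leaves its site quickly can be replaced by another until that surplus has gone.

Here the liposomes probably soak up the steroid, perhaps with the protein delivering it as cargo, although that uptake is only inferred. More steroid would take longer to clear, and you could assign a long residence time to a ligand that exchanges rapidly.

So the lag wouldn't establish slow dissociation. A dose-dependent pause followed by fast transfer is what steroid-preincubated Aster domains give, and their initial rates overstate an inhibition that is only partial in either order of addition. Run a parallel set in which steroid spends two minutes with the liposomes before protein goes in, matching final concentrations and solvent. Expect the lag nearly to vanish, which supports redistribution, and take your inhibition values from that set.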